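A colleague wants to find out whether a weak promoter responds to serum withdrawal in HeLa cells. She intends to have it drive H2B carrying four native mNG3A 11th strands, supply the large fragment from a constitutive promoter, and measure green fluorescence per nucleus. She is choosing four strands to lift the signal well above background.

The reporter needs changing before she clones it. In this setting, four native strands yield only about a third more light than one, so faint nuclei would stay faint. She should replace each repeat's Asp-Met-Met tail with one or two aspartates, trying both endings with and without tyrosine at position 12. She should then compare these four-copy arrays with the native one, normalizing to a co-expressed fluorophore. A good redesign roughly doubles the single-strand signal. The promoter construct should carry whichever variant most exceeds the native array without aggregating.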